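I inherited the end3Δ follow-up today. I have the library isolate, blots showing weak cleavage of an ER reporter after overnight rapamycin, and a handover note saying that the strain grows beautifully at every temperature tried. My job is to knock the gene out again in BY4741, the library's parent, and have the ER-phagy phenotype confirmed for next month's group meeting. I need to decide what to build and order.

Why would an end3 null tolerate heat? I suspect a suppressor, which my remake won't inherit, even in BY4741. I should therefore expect too much overnight death for an interpretable blot. That's unproven here, so I'll compare old and new strains at 37 °C and count dead cells during treatment.

Meanwhile, I'll build an End3 and Pan1 double degron. It gets 250 µM auxin for 90 minutes, a depletion check, then 200 ng/mL rapamycin. Depleted cells might also die overnight, so I'll score Atg11 puncta containing Atg40 at zero and three hours, alongside vehicle and no-degron controls.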